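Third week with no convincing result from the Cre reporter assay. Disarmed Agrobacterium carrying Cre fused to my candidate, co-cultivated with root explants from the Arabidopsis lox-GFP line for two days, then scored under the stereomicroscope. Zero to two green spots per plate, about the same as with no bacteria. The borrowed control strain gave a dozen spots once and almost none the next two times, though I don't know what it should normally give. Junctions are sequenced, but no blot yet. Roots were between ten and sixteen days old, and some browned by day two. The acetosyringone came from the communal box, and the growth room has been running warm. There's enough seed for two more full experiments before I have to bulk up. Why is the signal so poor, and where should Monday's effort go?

Your control is failing too, so the likeliest problem is the co-cultivation, and your candidate hasn't had a fair test. I suspect the warm room first, because Agrobacterium transfer works best around 20 to 22°C and falls sharply near 28°C. Next come ageing or stressed roots, then old acetosyringone.

On Monday, find a 21°C incubator, make fresh acetosyringone in DMSO, and restreak both strains from frozen stocks. Ask the lender for their normal counts and protocol. Start cultures for an anti-Cre blot, and confirm that your construct leaves the candidate's C terminus free, since that usually carries the transfer signal. Sow some seed for bulking now.

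Then spend only half an experiment's seed on the control strain and a no-bacteria plate. Use ten-day-old roots, precultured for three days on callus-inducing medium, with bacteria at an OD600 of about 0.1 and 100 to 200 µM acetosyringone. Blot off excess liquid, since overgrowth encourages browning. Compare 21°C with the growth room, scoring spots per explant on days two and three. Real GFP should be dark through a red filter, whereas dying tissue usually glows in both.

Once the control is repeatedly well above background, test your candidate alongside Cre alone. If it still fails, get a fresh Cre-VirF control and check the reporter line by delivering Cre on a T-DNA.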